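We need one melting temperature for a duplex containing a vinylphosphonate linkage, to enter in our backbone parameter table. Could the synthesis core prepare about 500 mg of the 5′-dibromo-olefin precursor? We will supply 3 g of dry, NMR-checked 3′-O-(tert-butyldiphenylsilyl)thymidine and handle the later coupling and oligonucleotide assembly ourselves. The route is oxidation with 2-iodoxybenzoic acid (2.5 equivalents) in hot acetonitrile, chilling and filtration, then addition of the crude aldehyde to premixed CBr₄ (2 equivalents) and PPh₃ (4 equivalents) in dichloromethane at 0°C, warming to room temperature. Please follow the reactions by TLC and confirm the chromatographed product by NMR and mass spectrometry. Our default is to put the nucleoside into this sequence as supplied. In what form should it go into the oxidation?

The choice is whether this nucleoside needs further protection or preparation before oxidation. Its 3′ oxygen is already blocked and its 5′ alcohol is free, which leaves the thymine N3–H as the obvious candidate.

That imide should be unreactive toward IBX under these conditions. In the olefination it could quench some ylide, but two equivalents of CBr₄ and four of PPh₃ nominally provide two equivalents of ylide, leaving room for that. Attack on the base carbonyls is a possible side reaction, though the aldehyde is far more electrophilic. There is also no butyllithium step, since we stop at the dibromo-olefin. Protecting N3 would add steps without a clear benefit.

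Will the rest of the molecule survive? TBDPS is robust toward the mild acidity of IBX and its by-products, and should tolerate the phosphorus reagents. Residual alcohol could become the 5′ bromide, but excess oxidant and TLC monitoring address that. Overoxidation to the acid is possible in hot solvent, although dry starting material and stopping at completion should limit it.

The aldehyde is the most delicate species, since it can hydrate, epimerize at C4′ or eliminate the 3′ silyloxy group. However, it goes forward crude, avoiding silica, and meets premixed reagent at 0°C without added strong base. Chilling and filtration remove most of the poorly soluble iodine compounds, and NMR of the final product should expose elimination or a second diastereomer.

Finally, I check how much loss we can afford. At about 481 g/mol, 3 g is 6.2 mmol, corresponding to nearly 4 g of product at about 634 g/mol. Obtaining 500 mg requires only around 13% overall, or 36% per step. Even mediocre yields would suffice, and one melting temperature gives me no reason to optimize further.

I would put the 3′-O-TBDPS thymidine into the oxidation as supplied, with N3 unprotected, and run the sequence as written.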